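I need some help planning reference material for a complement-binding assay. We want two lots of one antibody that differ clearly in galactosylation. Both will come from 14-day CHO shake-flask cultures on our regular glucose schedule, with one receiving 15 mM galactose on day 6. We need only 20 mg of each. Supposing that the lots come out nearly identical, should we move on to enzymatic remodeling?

Before changing methods, consider what that outcome would have tested: a single helping of a precursor, in cells repeatedly given far more of a related nutrient. A precursor delivered like this can show little of what it is able to do. One possible reason is that the abundant nutrient crowds it out, though total dose and length of exposure might matter just as much. Your galactose would be up against the entire glucose feed, so matching lots could send you into enzyme work and another purification when the cells could have made what you need.

I would first retest galactose as a share of the fed sugar, which can succeed where a bolus barely registers. In small flasks, swap 10, 21, 42 and 83% of the glucose for an equal mass of galactose at every sugar feed from day 4. For a 4 g/L feed, 42% means 1.68 g/L galactose and 2.32 g/L glucose. Track viability, osmolality and residual glucose, and back off if glucose is used up.

This hasn't held in everyone's hands, so compare against glucose alone and against the same galactose schedule with no glucose removed. Make your lot with the smallest fraction that separates the glycan profiles enough for your assay.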